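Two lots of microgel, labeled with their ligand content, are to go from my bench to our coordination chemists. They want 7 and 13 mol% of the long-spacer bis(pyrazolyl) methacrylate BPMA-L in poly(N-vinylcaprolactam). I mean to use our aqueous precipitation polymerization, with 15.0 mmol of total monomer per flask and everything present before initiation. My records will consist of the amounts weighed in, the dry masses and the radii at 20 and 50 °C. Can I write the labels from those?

The case in which feed makes a bad label is batch polymerization of N-vinylcaprolactam (VCL) in water with short-spacer pyrazole methacrylamides. Those particles hold up to about twice the intended comonomer, and the worst preparations at 15 mol% lack VCL entirely.

My monomer is BPMA-L, which has neither the short spacer nor the methacrylamide group, so it does not matter which feature is to blame. In this very polymerization, its share of the particles matches its share of the feed between 5 and 15 mol%. Both requests fall inside that range, and I can work in the ordinary way.

1. For the 7 mol% lot, I will weigh out 1.05 mmol of BPMA-L and 13.95 mmol of VCL. At 139.2 g/mol, that is 1.942 g of VCL.
2. For the 13 mol% lot, I will use 1.95 mmol of BPMA-L and 13.05 mmol of VCL, or 1.817 g.
3. I will combine each mixture with water and our usual crosslinker, remove oxygen, bring it to reaction temperature and initiate.
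4. Once the reactions finish, I will dialyze both dispersions and dry a known volume of each to find the solids concentration.
5. I will record the two radii as planned, so that the recipients know the particle size and how far it falls on warming.
6. I will convert the feed fraction f to moles of ligand monomer per gram using f/[fM + (1 − f) × 139.2], where M is the molar mass of BPMA-L and the small crosslinker mass is neglected. Multiplying by the solids concentration in grams per liter gives the ligand molarity.

The bottles will go out marked 7 and 13 mol% BPMA-L, based on feed, with those concentrations written underneath.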